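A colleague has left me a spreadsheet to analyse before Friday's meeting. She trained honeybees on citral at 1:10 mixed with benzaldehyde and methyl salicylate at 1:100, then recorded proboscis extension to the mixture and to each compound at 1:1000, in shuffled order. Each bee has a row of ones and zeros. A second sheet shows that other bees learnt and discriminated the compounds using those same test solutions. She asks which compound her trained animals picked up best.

I should run the ordinary paired analysis on the spreadsheet as it stands. I would hesitate if the compounds had been offered only at training strength, where even a poorly learnt odour can set off extension and push every score to the top. Her test solutions, though, were all at 1:1000, already ten times below the weakest part of the mixture. The second sheet also rules out an inability to smell them. I see no reason to request more bench work.

I will keep the animals that went on responding to the mixture and note how many that removes. Next comes Cochran's Q, followed by three McNemar tests, one for each compound against the mixture, with the cutoff at 0.05/3, or about 0.017.

For Friday I will plot the fraction responding to each stimulus. If one compound holds up near the mixture while the others fall away, I can read it as the best learnt in this particular mixture. I will not describe any nonsignificant gap as proof of equal learning.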